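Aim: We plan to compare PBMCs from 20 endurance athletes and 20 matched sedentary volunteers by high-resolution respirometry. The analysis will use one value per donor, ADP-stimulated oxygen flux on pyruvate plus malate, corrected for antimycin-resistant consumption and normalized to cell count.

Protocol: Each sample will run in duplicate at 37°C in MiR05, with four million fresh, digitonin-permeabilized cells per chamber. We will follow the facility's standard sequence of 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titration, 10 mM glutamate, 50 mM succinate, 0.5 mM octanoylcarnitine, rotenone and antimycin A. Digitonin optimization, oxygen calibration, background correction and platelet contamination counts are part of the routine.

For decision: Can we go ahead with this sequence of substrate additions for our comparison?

Our one value per donor comes from the plateau after pyruvate, malate and ADP, so most of this sequence happens after the measurement that matters. The later additions can affect that value only through the antimycin-resistant rate we subtract.

The concentration we depend on most is therefore ADP. If it were limiting, a difference in ADP sensitivity between athletes and sedentary volunteers could look like a difference in capacity. That can happen in permeabilized muscle fibres, where diffusion distances are long, but PBMCs are small and in stirred suspension. With digitonin optimized, we expect 2.5 mM to be comfortably on the plateau, and four million cells will consume little of it during the reading.

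The 50 mM succinate stands out against the more usual 10 mM. It adds osmotic load and may give no extra flux, or even depress it. Likewise, too much CCCP inhibits respiration, and acylcarnitines can disturb membranes at high concentrations. These would be relevant if we were comparing the later states, but none can alter a plateau already recorded. Nor do we expect succinate to overcome the final block, because antimycin acts downstream at complex III and does not compete with it. Any effect on residual oxygen consumption should be small, and both groups receive the same additions.

Running out of oxygen before that last reading is also unlikely, given how slowly this number of PBMCs respires, and the routine background correction accounts for the instrument's changing contribution as oxygen falls. Cytochrome c comes directly after ADP, where it will reveal outer membrane damage in the state we are analysing. Platelets could add respiration without adding to the PBMC count, but we already measure that contamination. Glutamate and succinate both arrive after our reading, so neither blurs its meaning as flux supported by pyruvate and malate.

We are confident that the sequence suits this comparison, and we can go ahead as written.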